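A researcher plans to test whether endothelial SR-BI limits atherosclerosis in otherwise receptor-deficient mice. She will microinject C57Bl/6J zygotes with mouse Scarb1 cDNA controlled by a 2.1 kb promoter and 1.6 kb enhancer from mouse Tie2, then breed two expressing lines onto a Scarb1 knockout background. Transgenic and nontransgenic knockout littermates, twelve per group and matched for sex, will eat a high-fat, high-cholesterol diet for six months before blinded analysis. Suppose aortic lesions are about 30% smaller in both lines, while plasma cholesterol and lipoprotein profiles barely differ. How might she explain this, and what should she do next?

Lesion size reflects lipid entry, removal and inflammation, whichever cells are responsible. If the transgene did nothing, littermates should look alike. Agreement between two lines argues against an insertion effect, and similar lipoprotein profiles argue against restored hepatic clearance.

Could macrophage SR-BI give the same protection without any endothelial contribution? Tie2-Cre does mark blood cells extensively, but that is because brief expression in their precursors leaves a permanent recombination. Her cDNA needs ongoing transcription, and this promoter and enhancer are predominantly endothelial in adults. A minority of monocytes express Tie2, but explaining a 30% reduction would probably require substantial SR-BI across plaque macrophages, which is unlikely here.

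Her best explanation is that endothelial SR-BI protects the artery largely independently of plasma cholesterol levels, plausibly through HDL-stimulated nitric oxide production, reduced leukocyte adhesion or local cholesterol transport. Next, she should confirm the protein in aortic endothelium, checking macrophages and liver alongside it, with knockout littermates as clean negatives. She can then test HDL-dependent eNOS activation, VCAM-1 expression and HDL transport. Reciprocal marrow transplants would be worthwhile if appreciable macrophage expression turns up.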